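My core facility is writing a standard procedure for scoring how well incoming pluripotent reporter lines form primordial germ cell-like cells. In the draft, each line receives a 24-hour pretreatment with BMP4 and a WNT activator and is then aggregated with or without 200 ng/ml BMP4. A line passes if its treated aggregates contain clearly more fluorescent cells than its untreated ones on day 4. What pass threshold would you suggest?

Score each line at its own best aggregate dose, with zero eligible to win, and drop the treated-versus-untreated rule. Your untreated aggregates were exposed to BMP4 during pretreatment. Some lines then induce well without any more and are held back by additional BMP4, so the draft could reject an excellent line.

Write the procedure around a series such as 0, 10, 30, 100 and 200 ng/ml, with identical replication throughout. Specify undifferentiated cells and cells lacking the reporter as the gating negatives. For each dose, report the positive percentage and the number of positive cells per aggregate, calculated as positive fraction times live count per aggregate.

Pass a line when any dose reproducibly supplies enough cells for the user's purpose and the sorted cells show the germline profile. For rhinoceros, that means SOX17, TFAP2C, POU5F1 and NANOS3 with decreased SOX2.

How often lines prefer zero is unknown, so titrate every clone. Do not extend the omission to pretreatments lacking BMP4, such as the standard mouse and human ones.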